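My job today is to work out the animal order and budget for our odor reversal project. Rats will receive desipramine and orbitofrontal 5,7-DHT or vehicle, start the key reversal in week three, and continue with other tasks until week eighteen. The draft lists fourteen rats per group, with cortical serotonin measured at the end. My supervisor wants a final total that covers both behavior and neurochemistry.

The total depends on when there is a deficit to detect. Orbitofrontal serotonin can be down roughly 80% at three weeks yet recover fully by about three months, so I should expect sham levels at week eighteen, however many rats I buy. I need separate, identically infused rats and their own shams, collected in week three. Each group needs about 16 × (SD/difference)² + 1. Assuming an SD of 30 percentage points and an 80-point deficit gives four, or five allowing for losses. I will budget for 38 rats, checking these thinly supported planning values against our own assays.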